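Does a "selective" mutant lose only what its label says? Yeast's origin recognition complex marks where DNA copying starts. A mutation used to stop it hydrolysing ATP also weakens its DNA binding under stringent conditions, inflating the apparent importance of hydrolysis. Activities that share machinery can fail together.

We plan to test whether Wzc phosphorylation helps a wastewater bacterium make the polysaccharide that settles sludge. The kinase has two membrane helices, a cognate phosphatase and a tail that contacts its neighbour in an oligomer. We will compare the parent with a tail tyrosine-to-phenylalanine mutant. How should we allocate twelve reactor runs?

Match the parts before counting replicates.

| Part | Yeast complex | Wzc |
|---|---|---|
| Intended loss | Hydrolysis | Phosphorylation |
| Extra loss | DNA binding | Probably a hydroxyl contact between subunits |
| Risk | Overstated need | Reversed direction |

Phosphate can break that same contact, so the phenylalanine mutant may behave as though phosphorylated. Poor settling would then suggest that phosphorylation helps when it really hinders, and replication would only make the mistake more precise.

Start with three independent runs each of four strains with intact tails: parent, Walker A lysine-to-alanine kinase, phosphatase deletion and double mutant. Include every strain in each batch, measure polymer as well as settling, and blot for kinase and phosphotyrosine. Take the direction from opposing changes in the single mutants, checking that the double resembles the inactive kinase.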